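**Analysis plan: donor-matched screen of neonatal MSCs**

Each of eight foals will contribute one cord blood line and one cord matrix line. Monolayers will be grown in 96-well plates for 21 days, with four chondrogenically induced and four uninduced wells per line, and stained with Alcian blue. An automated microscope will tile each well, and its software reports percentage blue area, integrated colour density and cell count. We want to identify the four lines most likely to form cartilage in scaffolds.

A ranking taken straight from the software could put poor lines first. Cells that build little cartilage can stain about as strongly as productive ones, with the dye held inside them, and both area and density add that colour to real matrix. Dividing by cell count leaves the two mixed. Subtracting controls also fails when cellular staining appears with induction. Our endpoint will therefore be extracellular blue alone.

1. We will stain at pH 1 and capture coded wells at 10× and 20×, pairing brightfield with phase contrast to show cell borders. Imaging will precede any extraction, which erases location.
2. A reader will label each field unstained, intracellular, extracellular or mixed. This is the decisive step. Intracellular colour traces cell bodies and leaves gaps clear, whereas matrix spreads between and beyond them. Dense clumps will be unresolved unless their edges show matrix, because stacked cells also look dark.
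3. A line will pass only if extracellular staining reproducibly exceeds its controls. No intensity of cellular staining will qualify it.
4. Passing lines will be ordered by the fraction of induced fields containing blue matrix, including mixed fields, minus that fraction in controls. Differences within replicate scatter will be ties.
5. Results will be tabulated by tissue. Cord blood will win ties, but cord matrix lines that deposit matrix remain eligible. Growth rate will carry no weight.
6. If cells remain, we will compare COL2A1 and SOX9 against one shared calibrator, since fold induction can flatter a line that starts very low.
7. After 28 days in scaffolds, we will assess safranin O, type II and type I collagen protein, and mineralisation.

The field score is unvalidated. Support for stain location is qualitative, confounded with tissue, and does not establish ranking within a source. Space permitting, we will also seed one rejected line to check the screen.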